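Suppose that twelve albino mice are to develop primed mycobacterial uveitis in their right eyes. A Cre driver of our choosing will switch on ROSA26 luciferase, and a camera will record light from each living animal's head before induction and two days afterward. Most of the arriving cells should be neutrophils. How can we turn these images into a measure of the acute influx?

Light recorded over an eye combines background with emission from labeled cells containing working luciferase. Abundant cells therefore help only if their light rises above that background.

With S100A8-Cre, it does not do so reliably in this model. Skin in that line already glows at baseline and could swamp the eye. The emission itself could also be low, if activated neutrophils impair luciferase. The explanation remains open, but the choice does not depend on it, because LysM-Cre gives modest contrast that crests around day 2.

Now let R, L and F be flux from the right eye, the uninjected left eye and head fur. Dividing by F scales for overall brightness, and subtracting the left eye estimates the excess:

D = R/F − L/F

This is one workable correction, with no demonstrated superiority, and it cannot repair S100A8-Cre data. D can depart from zero without uveitis, so it needs baseline and primed PBS sham comparisons. Nothing in it counts cells or distinguishes myeloid types.

Therefore, use LysM-Cre, read D as relative myeloid signal, and obtain the neutrophil share by Ly6G flow cytometry.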